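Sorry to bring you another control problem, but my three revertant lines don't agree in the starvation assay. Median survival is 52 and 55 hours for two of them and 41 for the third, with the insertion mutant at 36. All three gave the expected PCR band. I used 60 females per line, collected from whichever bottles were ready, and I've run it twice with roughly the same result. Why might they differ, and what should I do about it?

My best bet is a background difference in the third line, since it came out low twice. However, age and larval crowding can easily shift survival this much, and a stock that always grows more densely will mislead you every time.

1. Standardize the rearing first. Set up all four lines together at 50 larvae per vial, collect adults over 24 hours, allow two days for mating, and test females at five days old. Use six vials of 15 per line on 1% agar, drawn from several cultures and scored blind every four to six hours. If the gap closes, it was the bottles.

2. Test background alongside this by crossing each line to the insertion mutant or a deficiency. If the mutation is recessive and all three revertants now perform alike, the third probably carries an unrelated recessive variant. Backcrossing to a common stock for five or six generations should remove it.

3. Sequence all three PCR products, because a gel can hide a small deletion or leftover transposon sequence. If the third stays low over the mutant, it may be a weak allele even with a clean site, since an excision line can carry a lesion elsewhere in the gene. Check its transcript and, if you have a good antibody, its protein. If either is reduced and the site is clean, sequence the whole locus, including introns, against the parental chromosome.

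Meanwhile, use both agreeing lines as controls, confirming normal protein if you can, and report the third as well. If the difference remains unexplained, transgenic rescue will give you independent evidence for the phenotype.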